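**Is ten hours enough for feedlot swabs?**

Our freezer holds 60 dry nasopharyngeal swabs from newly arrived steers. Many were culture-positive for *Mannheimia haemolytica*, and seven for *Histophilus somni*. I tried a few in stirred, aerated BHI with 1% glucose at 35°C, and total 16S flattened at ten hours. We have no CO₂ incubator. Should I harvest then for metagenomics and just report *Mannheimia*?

**Best answer**

Keep *H. somni*. Despite its textbook CO₂ requirement, it can increase from swabs in that broth, peaking around 14 hours, well after *Mannheimia* and total 16S flatten. Ten hours could cost you most of its reads.

That timing rests on limited evidence, so check it. Pellet 1 mL from known-positive and known-negative cultures at 0, 8, 10, 12, 14 and 16 hours, and run species-specific qPCR. Plot each species' positives separately, because the many negatives can bury a rise. Harvest when both targets are jointly highest and clearly above the negatives.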